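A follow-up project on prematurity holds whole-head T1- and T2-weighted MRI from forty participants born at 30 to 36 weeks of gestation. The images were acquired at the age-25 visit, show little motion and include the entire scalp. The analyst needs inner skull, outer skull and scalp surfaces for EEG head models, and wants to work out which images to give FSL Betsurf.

An image locates a boundary where intensity changes across it, so a second image should help where it supplies a missing edge. In newborns, adding T2 can worsen Betsurf's outer scalp fit, possibly because T2 shows that edge poorly. These participants, however, were scanned as adults, and their skull surfaces are needed too. Compact bone and cerebrospinal fluid are both dark on T1, whereas the fluid is bright on T2. It follows that T2 supplies the missing inner skull edge. Use both as usual, running `bet T1 out -A2 T2`, and inspect the overlays.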